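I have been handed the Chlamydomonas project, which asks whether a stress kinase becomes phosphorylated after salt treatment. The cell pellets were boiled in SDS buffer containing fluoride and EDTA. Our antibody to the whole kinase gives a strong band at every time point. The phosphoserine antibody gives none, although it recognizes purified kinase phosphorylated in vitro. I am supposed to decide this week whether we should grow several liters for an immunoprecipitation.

Scaling up can wait. Boiling cells in SDS can erase a phospho signal while sparing total protein, despite inhibitors, and an immunoprecipitation could inherit that loss. Our purified control never went through extraction.

I will split one salt-treated culture and snap-freeze both pellets, boiling one as before and breaking the other with glass beads in cold Triton buffer with inhibitors. The bead extract stays unheated, even in loading buffer. On a shared gel, a specific band unique to that extract would implicate preparation. Evidence for this problem is narrow, so our algae need their own comparison.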